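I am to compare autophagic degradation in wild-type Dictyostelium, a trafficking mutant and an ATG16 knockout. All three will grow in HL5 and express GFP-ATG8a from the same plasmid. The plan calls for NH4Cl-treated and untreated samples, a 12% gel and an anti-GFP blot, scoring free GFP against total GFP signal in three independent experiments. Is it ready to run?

I'll be judging a whole process by one fragment, so I should ask whether the process could run without producing it. If the fragment needs an additional reaction, real activity can read as zero. That can happen with tandem RFP-GFP-ATG8a in these cells: ATG8a is lost, the fluorophores stay joined at about 54 kDa, and scoring free GFP makes healthy and defective strains look alike.

For that to happen here, GFP would need a second fluorophore to stay attached to. My construct has GFP alone, so losing ATG8a is itself what frees it, and free GFP is the correct readout.

I'll run the plan as written. I'll subtract background, divide the 27 kDa band by the total GFP signal in its lane, and compare the strains under the same treatment.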